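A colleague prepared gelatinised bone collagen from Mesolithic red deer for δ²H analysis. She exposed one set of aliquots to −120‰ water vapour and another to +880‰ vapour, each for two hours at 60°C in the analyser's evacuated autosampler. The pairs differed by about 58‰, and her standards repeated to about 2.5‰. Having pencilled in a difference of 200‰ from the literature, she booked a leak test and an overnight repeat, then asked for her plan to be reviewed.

Nothing here calls for either booking. A 58‰ difference across a 1000‰ water gap means that about 6% of the hydrogen exchanged. That is normal for online equilibration at this temperature and duration, where roughly 5–10% is expected.

Her prediction rests on the commonly quoted 17–25%, which comes mostly from offline methods. Samples handled offline can re-adsorb vapour, possibly inflating the apparent fraction. Halving those figures to allow for gentle heating would still set her expectation too high.

She should confirm that she followed the first three steps below, then finish the rest.

1. Weigh two 0.3–0.4 mg aliquots per bone into silver capsules, for waters about 1000‰ apart.
2. Include open keratin standards, sealed reference waters and caffeine, which has no exchangeable hydrogen.
3. Flush the carousel at 200 mL/min for at least 20 minutes and evacuate. Equilibrate each batch with its water at 60°C for two hours, remove residual vapour, and analyse over chromium at 1100°C without air exposure.
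4. Calculate each sample's fraction as f = (δheavy aliquot − δlight aliquot)/[α(δheavy water − δlight water)]. Report α, the fractionation factor between exchangeable hydrogen and water. Her f is 5.8% with α = 1 and 5.4% with α = 1.08.
5. Calculate δexchangeable = α(δwater + 1000) − 1000, followed by δnon-exchangeable = (δtotal − f × δexchangeable)/(1 − f).
6. Accept the run on its standards. Investigate vapour delivery if f approaches zero, and moisture or contamination if it is well above 11%.

Collagen has no agreed fraction, findings vary between laboratories, and the moisture explanation is unproven. She can check that her value holds by including a few repeat pairs in her next scheduled run.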